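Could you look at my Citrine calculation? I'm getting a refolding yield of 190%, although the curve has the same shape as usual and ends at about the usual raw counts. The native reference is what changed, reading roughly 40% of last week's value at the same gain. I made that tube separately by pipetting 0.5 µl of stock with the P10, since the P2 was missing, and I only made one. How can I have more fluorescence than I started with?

You almost certainly don't have more fluorescence than you started with. Your native reference probably got too little protein, because 0.5 µl is at the very bottom of a P10's range and much of it can stay on the tip. Dividing by a reference that is 40% of normal inflates the yield 2.5-fold, so against last week's value you'd have 190% × 0.40, or about 76%.

To confirm it and get a number you can report:

1. If you still have the tube, mix it well and reread it. A return to normal means poor mixing, a bubble or cuvette placement was responsible.
2. Make three independent references from the same stock. Dilute 5 µl into 45 µl of buffer, then use 5 µl of that in place of the 0.5 µl, keeping the final volume the same. Match the refolded sample's buffer, including residual denaturant.
3. Read them at the same gain and temperature. If they agree near last week's value, recalculate as 100 × (refolded minus blank)/(mean native minus blank), ideally with one fresh refold alongside.
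4. If all three are still low, check the reference buffer's pH, since Citrine dims in acid, and then check the stock concentration by absorbance at 516 nm. Repeat the native and refolded samples together in fresh buffer.

The rate constants from this run should be fine, because they don't depend on the reference, but treat 76% as provisional until you've remeasured. In future, split one intermediate dilution between the native and unfolded tubes, so that any error in pipetting the stock cancels out.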